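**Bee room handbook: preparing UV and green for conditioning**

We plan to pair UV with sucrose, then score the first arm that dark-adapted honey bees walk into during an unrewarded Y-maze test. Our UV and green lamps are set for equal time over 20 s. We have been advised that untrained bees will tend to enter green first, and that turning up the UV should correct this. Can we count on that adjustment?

No. Brightening UV is the first thing to try, but it has not been shown to balance first entries. The bias itself is dependable: at your settings, expect roughly two bees in three to start with green, with UV catching up later.

1. Fix first entry as the score and 20 s as the limit, because a match on one measure need not carry over to another.
2. Count first entries at several UV:green ratios, starting with brighter UV, to look for an even split.
3. Confirm the best ratio in 70 to 100 fresh bees, enough to detect a 2:1 bias.
4. Plot their occupancy second by second as a separate check, since brighter UV may leave excess time in that arm.
5. Give controls the same light exposures as trained bees, without the sucrose pairing. Even a few brief exposures reduce time in a colour relative to a new one.
6. If entries balance, adopt that ratio. Otherwise, take the closest and report its bias. In both cases, measure learning against the controls instead of 50:50.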